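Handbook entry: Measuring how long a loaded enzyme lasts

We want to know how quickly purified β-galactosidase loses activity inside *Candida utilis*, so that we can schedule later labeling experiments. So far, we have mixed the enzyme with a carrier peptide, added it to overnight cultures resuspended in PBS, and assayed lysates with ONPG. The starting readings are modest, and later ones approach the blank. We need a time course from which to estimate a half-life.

These readings combine internal enzyme with enzyme stuck to the surface, and the internal share depends strongly on buffer and growth phase. A decay curve needs a strong internal starting signal.

1. Leave the wall on. Xfect delivers this enzyme about equally into intact cells and spheroplasts, so digestion mainly adds fragility.
2. Harvest early-log YPD cultures below OD600 1. Wash and resuspend at 4 × 10⁷ cells/mL in salt-free 10 mM MES, pH 6.0. Buffer matters most, and together these choices should give two to three times the standard PBS activity.
3. Combine 4–5 µg of enzyme with Xfect for 30 minutes at room temperature so that complexes form.
4. Incubate with cells for an hour, wash with PBS, and allow 30 minutes in YPD at 30°C for recovery.
5. Treat each timed sample with 1% trypsin in PBS for five minutes at 37°C, then wash, lyse, and assay. Otherwise, surface losses could masquerade as internal decay.
6. Subtract a peptide-free control and fit activity per culture volume against time, because division dilutes activity per cell.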